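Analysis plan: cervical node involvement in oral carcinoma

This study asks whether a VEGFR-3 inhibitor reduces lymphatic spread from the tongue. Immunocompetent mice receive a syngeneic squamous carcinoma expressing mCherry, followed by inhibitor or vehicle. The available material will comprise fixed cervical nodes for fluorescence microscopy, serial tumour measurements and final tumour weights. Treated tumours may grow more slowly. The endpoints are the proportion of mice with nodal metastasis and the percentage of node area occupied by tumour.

Simply thresholding red fluorescence could make an effective drug appear inactive. Follicular dendritic cells (FDCs) may store tumour-derived reporter in both arms regardless of spread, pulling the treatment ratio towards one. Because FDCs lack CD45, leukocyte exclusion will not correct this.

**Collection.** Nodes will be taken at a common primary size, with weight and elapsed days recorded, since a fixed day would confound growth with spread. At least three separated levels will be imaged.

**Exclusions.** Every scored section will carry CD21/35, IgD and DAPI. Reticular mCherry following CD21/35-bright networks in IgD-outlined follicles will be masked. Adjacent CD169 and LYVE-1 stains will identify macrophage uptake and lymphatics.

**Endpoints.** A blinded reader will accept only intact, nucleated, reporter-filled cells lacking these markers, using z-stacks near follicles. Positivity will follow a cutoff registered before imaging. Burden will equal 100 × summed confirmed tumour area / summed node area.

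**Verification.** The supporting evidence is limited to tdTomato in one mammary model. We will therefore report masked area by arm and review every positive node with exclusively follicular signal.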